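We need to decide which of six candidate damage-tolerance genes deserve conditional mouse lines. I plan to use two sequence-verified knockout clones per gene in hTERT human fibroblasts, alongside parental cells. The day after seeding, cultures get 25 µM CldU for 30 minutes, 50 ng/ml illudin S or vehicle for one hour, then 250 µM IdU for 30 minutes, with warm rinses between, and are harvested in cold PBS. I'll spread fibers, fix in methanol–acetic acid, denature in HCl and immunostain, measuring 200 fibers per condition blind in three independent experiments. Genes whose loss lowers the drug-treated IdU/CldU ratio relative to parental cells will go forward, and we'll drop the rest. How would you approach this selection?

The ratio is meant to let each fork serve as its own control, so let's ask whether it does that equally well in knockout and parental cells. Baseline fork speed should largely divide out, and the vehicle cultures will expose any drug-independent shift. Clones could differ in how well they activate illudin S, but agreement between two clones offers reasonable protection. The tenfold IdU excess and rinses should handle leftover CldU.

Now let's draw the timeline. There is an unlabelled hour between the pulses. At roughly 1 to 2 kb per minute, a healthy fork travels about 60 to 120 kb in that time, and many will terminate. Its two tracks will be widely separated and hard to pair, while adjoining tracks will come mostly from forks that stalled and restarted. We can avoid that selection by measuring each colour's tracks separately and comparing their medians, since both pulses last 30 minutes.

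What else does the timeline take for granted? IdU reports only on the half hour straight after washout, and nothing in the design shows that a tolerance defect is visible by then. Parental cells may tolerate the drug, so an unchanged ratio in a knockout could mean either an irrelevant gene or a premature measurement. Illudin S needs metabolic activation, which allows for a lag, although an hour might seem ample.

Reasoning cannot take us further than that. Limited experimental evidence suggests that this drug's effect on replication builds for hours after removal. Deficient cells show only slight shortening at first and a clear defect about three hours later, while normal cells change little. Delayed adduct formation is the likely cause, though it is unproven. Labelling immediately thus risks dropping the very genes we want.

I would wait three hours in drug-free, label-free medium before IdU for all drug and vehicle cultures, scoring the colours separately. Because that interval is only a working value, let's first try gaps of zero, one and three hours on parental and PCNA-K164R or polymerase κ-depleted cells, confirming that the delay separates them before we judge the six genes.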